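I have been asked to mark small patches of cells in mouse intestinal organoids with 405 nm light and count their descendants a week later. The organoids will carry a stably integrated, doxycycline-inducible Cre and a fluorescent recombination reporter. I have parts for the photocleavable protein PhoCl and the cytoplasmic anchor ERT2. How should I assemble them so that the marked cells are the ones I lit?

Most people would start with PhoCl and ERT2 on each side of Cre. But in stable, inducible HEK293T cells, that protein can turn red under light without giving detectable recombination. For organoids, I'll take the layout known to work in them, Cre-PhoCl-ERT2-ERT2. Cre stays full length with its N-terminus free, and a single cleavage drops both anchors. I must allow for some marking in the dark. Lowering expression reduces that, but costs me light-induced marking too. I'll titrate doxycycline against unlit organoids and use the lowest dose that supplies enough clones.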